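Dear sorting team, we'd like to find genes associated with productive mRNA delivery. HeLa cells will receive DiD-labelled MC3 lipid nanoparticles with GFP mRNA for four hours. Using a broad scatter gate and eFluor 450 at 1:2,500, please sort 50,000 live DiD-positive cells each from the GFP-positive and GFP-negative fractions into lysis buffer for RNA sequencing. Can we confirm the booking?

We suggest one change first. You are selecting a comparison group for its lack of output, with a single marker vouching for its health. Injured cells that such a marker overlooks end up concentrated on the silent side, so the comparison becomes partly one of sick against well. Your gene list could reflect stress and RNA decay, which you might mistake for barriers to delivery. After lysis, we can't separate those cells out.

A few hours with these particles can leave a sizeable HeLa population damaged and low in forward scatter, carrying almost the usual particle load but barely any GFP. Your dye removes only about half. The reason may be unequal probe access, and propidium iodide (PI) with Annexin V detects nearly every one.

Please send a pilot sample so that we can back-gate the DiD-positive, GFP-negative cells onto scatter. Stain it unfixed with 5 µg/mL PI and titrated violet-excited Annexin V, replacing eFluor 450, in calcium-containing buffer for 15–30 minutes. Dilute without washing. We'll then sort both fractions from the main, stain-negative population and record the excluded fraction for you.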